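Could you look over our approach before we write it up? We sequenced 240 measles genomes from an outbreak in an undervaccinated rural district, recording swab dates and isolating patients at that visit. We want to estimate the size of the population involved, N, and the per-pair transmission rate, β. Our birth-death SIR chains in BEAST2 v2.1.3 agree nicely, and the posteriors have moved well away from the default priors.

Even with those diagnostics, your N could be about five times too high and your β ten times too low. Keep your removal and sampling estimates, where BEAST2 does better, but refit N and β using approximate Bayesian computation.

Time-scale a maximum-likelihood tree, simulate ten 240-tip trees per proposal, and average their normalized tree-shape kernel similarities to yours. Run about 10,000 steps, preferentially accepting higher scores.

Reports from other groups conflict, so simulate alignments resembling your outbreak and see which method recovers the truth before choosing what to publish.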